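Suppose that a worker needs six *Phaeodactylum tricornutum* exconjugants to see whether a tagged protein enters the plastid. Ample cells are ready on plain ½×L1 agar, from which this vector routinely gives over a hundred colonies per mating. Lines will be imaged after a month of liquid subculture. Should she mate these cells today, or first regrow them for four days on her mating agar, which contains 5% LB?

The options give the recipients different nutritional histories, and such differences often persist into a standard procedure. They do here. Growth with 5% LB roughly doubles both the diatom harvest and the exconjugants from equal cell numbers, even when a few bacteria are present.

For that to affect her answer, however, the number of colonies would have to be either the measurement or a limiting resource. It is neither. She needs six and can expect over a hundred, and she will judge the protein's location in descendants many generations removed from the original plates. Regrowing would spend four days on colonies that she would discard.

She should mate today's cells, allow the usual two days of recovery, select for 7–10 days, and pick her six lines.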